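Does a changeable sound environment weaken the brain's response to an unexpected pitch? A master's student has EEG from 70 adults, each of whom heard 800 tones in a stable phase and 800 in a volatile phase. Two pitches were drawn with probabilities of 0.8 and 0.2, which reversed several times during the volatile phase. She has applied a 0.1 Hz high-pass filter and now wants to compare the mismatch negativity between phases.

A quick analysis could wrongly conclude that context makes no difference. It would keep tones after the conventional five repetitions, find a strong overall mismatch, and take that as grounds to trust a null phase comparison. Following the trials from sequence to average shows why two repetitions serve better.

1. Write down the target. With D and S denoting average deviant and standard responses, it is (D − S) in the stable phase minus (D − S) in the volatile phase.

2. Find its error. An average of n independent trials with noise σ has variance σ²/n. Adding four variances gives a participant's standard error of σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄), or 2σ/√n for equal counts. That is twice the error of the pooled mismatch, for a smaller effect. Drift surviving the gentle filter raises σ.

3. Find the counts. A run of k identical tones followed by a change has probability pᵏq + qᵏp. With 800 tones, p = 0.8 and q = 0.2, expect about 53 deviants for k = 5 and 128 for k = 2. Count the real trials too, since reversals and artefacts alter these figures.

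4. Substitute the counts. The error falls from about 0.27σ to 0.18σ, a reduction of roughly a third from the same recordings. This is the decisive gain.

5. Label accordingly. In both phases, a deviant is a pitch change after at least two identical tones, and a standard is the third tone of a run. Prespecify this as primary, including central electrodes and latencies around or just before 200 ms, and test the contrast across participants.

6. Check the answer. Repeat with five predecessors, where a similar estimate with a wider confidence interval suggests low power. Also match preceding run lengths across phases to see whether local repetition explains the effect.

Stronger high-pass filtering could reduce σ instead, but it can distort components and shift effects. The checks matter because support for two comes from one paradigm in young men and does not establish an optimum.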